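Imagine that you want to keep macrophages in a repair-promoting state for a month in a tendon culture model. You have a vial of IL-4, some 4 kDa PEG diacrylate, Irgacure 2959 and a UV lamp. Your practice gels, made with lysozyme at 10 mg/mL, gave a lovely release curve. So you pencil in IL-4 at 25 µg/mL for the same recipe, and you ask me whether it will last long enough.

You may see hardly any come out, perhaps a percent or two. Curing radicals seem to damage or anchor a small amount of protein. The mechanism isn't settled, but a loss you would never notice in your lysozyme could be your entire IL-4 dose.

So make the gel first. Combine 10% PEGDA, 0.5% Irgacure and 5% 3-sulfopropyl acrylate potassium salt in PBS, exclude oxygen, and give it ten minutes at 365 nm. Wash each 100 µL gel for five days in 5 mL of PBS at 37 °C, sterilise it, and rinse three times. Only now does it meet IL-4, in 500 µL at 2 µg/mL for 24 hours at 37 °C.

Why the extra monomer? Its negative charges hold positively charged IL-4, stretching useful delivery from days into weeks.

Assay the leftover soak, alongside a tube without gel, to learn what went in, and then follow what comes out. Check late samples on your macrophages against equally concentrated fresh IL-4, because the evidence extends only to cells given collected medium.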